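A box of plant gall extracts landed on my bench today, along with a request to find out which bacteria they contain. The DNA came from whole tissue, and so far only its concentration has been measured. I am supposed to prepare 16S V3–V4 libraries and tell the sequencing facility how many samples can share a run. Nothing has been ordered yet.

Most of this DNA is the plant's, so ordinary primers would bury my bacteria under chloroplast reads. I want a reverse primer whose final base fits bacteria but mismatches chloroplast. Would that base survive PCR? A proofreading polymerase would probably remove it, bringing chloroplast back. So I'll specify a phosphorothioate bond between the last two bases now, or use plain Taq.

Reports conflict, so I'll pilot it beside ordinary primers. Only if chloroplast nearly vanishes will I pencil in the grapevine gall range of 30–90% bacteria, with mostly mitochondria left over.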